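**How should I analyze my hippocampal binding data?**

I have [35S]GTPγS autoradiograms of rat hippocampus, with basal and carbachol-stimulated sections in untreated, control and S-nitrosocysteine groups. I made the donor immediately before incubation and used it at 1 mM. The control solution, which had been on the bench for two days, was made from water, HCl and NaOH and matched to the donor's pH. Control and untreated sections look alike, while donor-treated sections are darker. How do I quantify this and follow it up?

**Best answer:** Most people would subtract basal binding and compare the donor group with the controls, and that is the right approach here. A solution left on the bench is a concern when it began as S-nitrosocysteine, because the decomposed donor can strongly suppress receptor-stimulated binding. Your bottle never contained any donor. It is essentially dilute salt water, so there are no donor breakdown products to investigate, and you can use it as an ordinary vehicle control.

1. Measure the same hippocampal region in every section and average the replicates for each animal.
2. Subtract each group's own basal value from its carbachol value. This is the key step for your films, since fresh donor can raise basal binding and darken a section without increasing the receptor response.
3. Calculate 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal) for both donor and vehicle. Vehicle should lie near 100, and a donor value reliably above it indicates enhancement.
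4. For the follow-up, keep making donor at the moment you need it. Combine equal volumes of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine, allow ten minutes in the dark, and neutralize with 1.5 volumes of 100 mM NaOH. Verify the concentration near 335 nm.
5. Apply it during an hour of GDP loading, shielded from light, with 1 mM EDTA present and dithiothreitol omitted.
6. Give half of the sections 1 mM dithiothreitol or reduced glutathione at the radioligand step, and check that the enhancement goes away.
7. Run fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP in the same way.

If the enhancement is reversible and occurs only with the S-nitrosothiols, you can say that it is consistent with S-nitrosylation, while acknowledging S-thiolation as an alternative. Your existing control needs no replacement.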